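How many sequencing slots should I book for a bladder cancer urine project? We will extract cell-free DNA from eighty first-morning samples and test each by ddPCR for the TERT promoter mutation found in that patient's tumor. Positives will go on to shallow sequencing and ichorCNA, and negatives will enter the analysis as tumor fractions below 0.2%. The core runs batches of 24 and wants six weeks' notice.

Your count depends on using a narrow test to fill in the values of a broad one. Whenever that is done, anything the narrow test misses is recorded as nearly nothing, and the measurement that could correct the record is never made.

Here a single promoter site would decide the value for an entire genome. Any miss would pull your burden estimates down, and would also leave you with too few slots. In plasma, samples negative for a tissue-confirmed driver can show substantial tumor signal, so the ddPCR detection limit is no ceiling. Clonal differences or assay failure may be responsible. For urine this is a suspicion, which sequencing the negatives will test.

Reading those results takes controls. On plasma, ichorCNA may stall around 5%, even at 6× with low-purity settings, or may return zero despite detectable tumor variants. I wouldn't assume either behavior for urine.

Book all eighty, plus urine for a normal reference panel, further healthy samples excluded from that panel, and patient samples independently known to contain little tumor DNA. Five batches would leave forty slots for those three groups. Schedule the controls early, and take your floor from the held-out and low-burden samples. Then compare ichorCNA with ddPCR within each quartile of positive allele fractions. If the estimates stop falling while the allele fractions continue down, label that range unquantifiable. Keep any TERT-negative sample well above the floor as a possible ddPCR miss, and check its gains and losses against the resected tumor.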